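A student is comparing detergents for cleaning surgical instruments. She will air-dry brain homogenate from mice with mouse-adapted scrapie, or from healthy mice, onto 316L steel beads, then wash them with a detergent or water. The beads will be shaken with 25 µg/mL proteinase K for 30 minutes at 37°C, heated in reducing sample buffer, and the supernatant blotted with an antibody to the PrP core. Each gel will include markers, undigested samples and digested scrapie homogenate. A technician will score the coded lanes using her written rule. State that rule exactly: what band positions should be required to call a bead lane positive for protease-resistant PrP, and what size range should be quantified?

What does she want to measure? It is the protease-resistant PrP left on steel. In homogenate, proteinase K removes normal PrP and trims the amino terminus of the scrapie form. That shifts the three glycoforms down to roughly 19 to 30 kDa. The obvious rule would require that shifted triplet.

But does the trimming happen on a bead? I can't assume so. This protein has been dried into a film on metal. Adsorption and drying could shield the amino terminus or keep the enzyme out. Resistant PrP could then elute at full length, reaching about 35 kDa. The digested homogenate would still look perfect, because it never touched steel. A technician requiring the shift would score contaminated beads as clean. Detergents might also change enzyme access, so a narrow window could distort their ranking.

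Could unshifted signal just be normal PrP that escaped digestion? Yes, but the healthy beads test this under each wash. Could proteinase K itself give a cross-reacting band near 29 kDa? That would appear in the healthy lanes too. Could some PrP resist elution? It could, so a negative means only that none was detected in the eluate.

I am unsure how much will remain untrimmed. I am fairly confident that including it is safer, since the healthy beads supply the specificity.

My rule would read as follows. "Call a digested bead lane positive if it shows any PrP band between 17 and 37 kDa above the cutoff. Do not require a downward shift, three distinct bands or alignment with digested homogenate. Quantify the total background-subtracted signal from 17 to 37 kDa. Set the cutoff at the mean plus three standard deviations of digested healthy beads given the same wash, applying it after the coded lanes are measured. If those healthy beads retain clear PrP bands, report that condition as uninterpretable."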